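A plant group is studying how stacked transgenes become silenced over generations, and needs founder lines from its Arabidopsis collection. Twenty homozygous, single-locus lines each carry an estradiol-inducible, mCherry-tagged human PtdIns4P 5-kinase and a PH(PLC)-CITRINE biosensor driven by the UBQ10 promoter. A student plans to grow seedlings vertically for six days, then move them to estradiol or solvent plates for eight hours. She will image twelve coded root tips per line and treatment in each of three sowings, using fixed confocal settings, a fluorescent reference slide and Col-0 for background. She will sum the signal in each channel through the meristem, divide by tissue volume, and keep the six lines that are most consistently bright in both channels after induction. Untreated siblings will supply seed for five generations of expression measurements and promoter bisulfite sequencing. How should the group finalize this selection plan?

Founders for a silencing study must express both transgenes well enough for a later decline to be seen. One construct makes the lipid that the other is designed to bind, so it is worth asking whether their interaction could change which lines are chosen. That would be a serious concern if the score were membrane recruitment, since the sensor may or may not follow the kinase's product. Here the signal is totalled through the meristem and divided by volume, which counts the protein wherever it lies. Neither sensor movement nor lipid accumulation has to occur for a line to be useful.

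The remaining sources of error are reasonably controlled. All lines get the same induction time, while coded roots, three sowings, the reference slide and Col-0 address bias, drift and background. Any harm from induction stays with the imaged seedlings, because untreated siblings provide the seed.

The group should proceed as proposed with the six most consistently bright lines, understanding that its findings will describe initially well-expressed loci.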